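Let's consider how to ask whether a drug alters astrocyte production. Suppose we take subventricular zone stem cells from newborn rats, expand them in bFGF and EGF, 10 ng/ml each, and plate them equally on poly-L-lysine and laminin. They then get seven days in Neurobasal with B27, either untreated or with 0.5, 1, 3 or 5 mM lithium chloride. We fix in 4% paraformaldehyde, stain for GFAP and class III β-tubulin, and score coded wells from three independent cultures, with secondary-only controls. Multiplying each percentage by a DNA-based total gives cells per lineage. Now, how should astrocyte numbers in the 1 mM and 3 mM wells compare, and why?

Once we withdraw the growth factors, the cells begin to differentiate, and the number of astrocytes depends on how many progenitors adopt that fate, divide and survive. Lithium inhibits GSK3β, with half-maximal inhibition at roughly 1 to 2 mM, which tends to favour neuronal production. It can also dampen STAT3 signalling, a major driver of GFAP expression and astrocyte differentiation. We therefore expect a modest effect at 1 mM and a stronger one at 3 mM.

We might wonder whether a week at 3 mM would simply kill the cells. That concentration would be toxic in a patient, but cultured neural cells generally tolerate a few millimolar lithium, and the added salt raises osmolarity by only about 6 mOsm per litre, or 2 to 3%. Toxicity becomes a more serious candidate at 5 mM and above. Moreover, general killing sufficient to explain a large astrocyte loss would also pull down the neuron count and the DNA total, both of which we already measure. Selective death is not formally excluded by those counts, but we have little reason to expect it at this dose.

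We should therefore find fewer astrocytes at 3 mM than at 1 mM, both as a percentage and as cells per well, with the 1 mM wells closer to untreated and neuron numbers broadly maintained. The most likely reason is that the higher dose more strongly suppresses astrocyte production.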